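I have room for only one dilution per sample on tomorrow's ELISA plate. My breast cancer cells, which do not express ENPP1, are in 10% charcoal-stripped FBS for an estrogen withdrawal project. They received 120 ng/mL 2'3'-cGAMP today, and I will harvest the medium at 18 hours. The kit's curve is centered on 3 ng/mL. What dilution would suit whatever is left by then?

Dilute 1:40, just as for time zero, because most of the cGAMP should still be there. The factor is the expected concentration divided by the curve's midpoint, or 120/3.

Ordinary FBS hydrolyzes cGAMP, but charcoal-stripped FBS can lack this activity despite retaining most of its protein, and your cells contribute no ENPP1. Planning for near-total loss could put your samples above the assay's range.

This has been reported for only one commercial product, so check your lot with a spiked cell-free well incubated for 18 hours, and freeze spare sample.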